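A fat droplet inside a yeast cell has only so much surface. Anchor one pathway enzyme there and you may get more product. Anchor a second, also helpful by itself, and the pair can yield less than the better one alone, probably because they crowd each other off.

Now picture a fungus that turns yellow when a distant bacterium's chemical reaches it through agar. Sparse growth colours clearly, but dense growth barely responds, possibly because each cell receives too little. Both times we have added more of something useful without enlarging what it depends on.

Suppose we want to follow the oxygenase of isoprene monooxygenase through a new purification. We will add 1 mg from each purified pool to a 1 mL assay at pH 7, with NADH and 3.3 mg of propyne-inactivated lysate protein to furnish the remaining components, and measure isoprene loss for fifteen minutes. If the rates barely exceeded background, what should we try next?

Again, we have many claimants on a fixed provision. The lysate's partner proteins correspond to the droplet surface, or to the bacterial chemical, and the oxygenase molecules are the crowd. The pattern is shared, though the mechanism may differ. Here, excess oxygenase probably ties up coupling protein so that few working complexes assemble. The total rate drops, and we might abandon a perfectly good purification.

So our next move is to add less. We proposed 0.3 mg per mg of lysate protein, and for this enzyme 0.25 can already fail. Keep the lysate constant, start near 0.1, which means 0.33 mg, and also try a quarter, half and double that dose. If nothing appears, supply purified ferredoxin and coupling protein, each equimolar with the oxygenase, before calling any pool inactive.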